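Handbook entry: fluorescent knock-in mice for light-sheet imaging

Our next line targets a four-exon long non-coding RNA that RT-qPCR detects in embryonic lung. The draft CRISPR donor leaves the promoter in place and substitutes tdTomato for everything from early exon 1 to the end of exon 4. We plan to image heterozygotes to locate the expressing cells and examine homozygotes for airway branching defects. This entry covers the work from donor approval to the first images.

The draft removes most of exon 1 and all of intron 1, yet expects faithful expression. Such an allele can give the knockout phenotype while its reporter stays silent, even with the promoter intact. Lost regulatory or splicing elements are a possible but untested cause.

1. **Build the imaging allele from exon 2 onward.** This preserves sequence that expression may need. Do the same if a neighboring gene might share the promoter.

2. **Keep the full deletion for phenotyping.** RNA retained in the smaller replacement could still function. Because this project needs both a map and a null, make both lines and compare their phenotypes.

3. **Give tdTomato its own start codon and Kozak consensus.** A non-coding transcript cannot be relied on to initiate translation.

4. **Map the breakpoints of any line, and trace reference images to their exact allele.** One paper may describe several. Expect little or no signal from a design matching a failed reporter, and label untested designs unvalidated.

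5. **Pilot about five heterozygotes near embryonic day 12.5 before planning figures.** Include wild-type littermates to show autofluorescence and a proven tdTomato line to test detection. Make "no specific signal" a scoring category. For lacZ versions, use a lacZ control and stain for up to 24 hours.

6. **Check endogenous RNA in stage-matched wild types.** Blank heterozygotes with a working control and detectable RNA implicate the allele, so map by in situ hybridization or a validated exon 2 line. If the RNA is also absent, try other ages or inducing conditions.

The direct evidence of failure comes from lacZ at one locus, Hotair, and many exon 1 reporters work. Starting in exon 2 is therefore a precaution, and steps 5 and 6 settle the matter for each line. An already validated reporter needs no rebuilding.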